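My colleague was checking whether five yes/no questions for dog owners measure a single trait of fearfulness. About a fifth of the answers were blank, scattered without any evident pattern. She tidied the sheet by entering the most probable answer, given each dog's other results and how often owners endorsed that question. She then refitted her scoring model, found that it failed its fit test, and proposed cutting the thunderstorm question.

A fifth of her table is now a fixed function of the rest. A Rasch model expects chance variation, and refitting cannot restore it, so the Q1 fit test can reject a sound scale much or most of the time, even with completely random gaps.

She should keep the question for now, restore the blanks, and fit the observed answers by marginal maximum likelihood. Because Q1 can still reject somewhat too often, she should cross-check fit on fully answered forms and run her analysis on simulated Rasch data with matching gaps before cutting anything.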